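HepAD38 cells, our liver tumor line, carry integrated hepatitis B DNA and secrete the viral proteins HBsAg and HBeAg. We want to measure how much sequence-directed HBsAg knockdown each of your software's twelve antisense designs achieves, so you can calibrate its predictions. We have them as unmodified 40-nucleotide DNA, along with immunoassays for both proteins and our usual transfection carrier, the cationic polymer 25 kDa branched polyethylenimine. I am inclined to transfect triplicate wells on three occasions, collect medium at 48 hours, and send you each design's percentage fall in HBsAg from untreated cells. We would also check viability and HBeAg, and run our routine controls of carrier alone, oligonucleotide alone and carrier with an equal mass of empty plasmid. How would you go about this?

A fall in HBsAg from untreated cells will combine antisense activity with everything else the transfection does, so we need to see whether the controls separate them. Branched polyethylenimine damages membranes and can depress protein synthesis and secretion before cells die. Viability testing will catch outright cell loss, but may miss that milder stress.

Carrier alone seems to cover this, except that free polymer behaves differently from polymer packed with DNA. Oligonucleotide alone enters cells poorly and is quickly degraded. Empty plasmid comes closer because equal mass gives about equal charge, but a circle of several kilobases forms different particles from a single-stranded 40-mer, with different stability, uptake and release. None of these controls delivers short DNA into the cell. All twelve designs could therefore lower HBsAg through a shared, sequence-independent effect while every control looked clean. Since unmodified DNA is short-lived, true knockdown may be modest, and that background could make up much of the signal.

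Could HBeAg serve as the correction? Hepatitis B transcripts share their downstream end, and the precore RNA encoding HBeAg contains the whole surface region. A genuine antisense design can therefore lower both proteins, just as general stress would. Normalizing to HBeAg could erase real activity.

HBsAg secreted before knockdown begins will also dilute the effect at 48 hours. With identical collection windows, however, that should compress the results similarly across designs, so it matters much less. Replication will tighten the estimates, but cannot remove a bias common to every transfection.

I would run the experiment with one addition: two or three scrambled, unmodified 40-mers of similar base composition, lacking viral complementarity, complexed at the same dose and polymer ratio on every occasion. We should calibrate on each design's percentage fall from those wells, keeping your other measurements as supporting information. I cannot say how large the nonspecific effect will be, but I am confident that comparison with untreated cells cannot isolate sequence-directed knockdown.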